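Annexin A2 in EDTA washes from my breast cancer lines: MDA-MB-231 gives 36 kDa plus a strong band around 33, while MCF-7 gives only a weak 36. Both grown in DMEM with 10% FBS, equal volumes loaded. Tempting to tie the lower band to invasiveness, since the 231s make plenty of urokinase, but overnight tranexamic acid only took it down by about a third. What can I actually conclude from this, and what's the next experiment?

You can conclude that the 231 wash contains a probably clipped annexin A2, but not that plasmin is responsible or that it drives invasion. Equal volumes don't control for cell number or leakage, and MCF-7's lower band could be below detection. Plasmin remains my bet, since tranexamic acid doesn't directly block its active site at usual doses, and previously clipped protein may linger. However, chymotrypsin-like activity, probably from serum, can give nearly the same band in endothelial cultures and might contribute here.

1. Strip the 231s briefly with EDTA, then culture for 24 hours in plasminogen-depleted serum, with or without plasminogen add-back (20 µg/mL). Include add-back plus aprotinin (100 KIU/mL), fresh chymostatin (30 µM), or both, since one protease can mask the other.
2. Collect into inhibitors, normalize to cell number, check LDH release, and blot with N-terminal and core antibodies.

If cleavage follows plasminogen, knock down urokinase and measure both cleavage and invasion. If it resists both inhibitors, try GM6001 for metalloproteases.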